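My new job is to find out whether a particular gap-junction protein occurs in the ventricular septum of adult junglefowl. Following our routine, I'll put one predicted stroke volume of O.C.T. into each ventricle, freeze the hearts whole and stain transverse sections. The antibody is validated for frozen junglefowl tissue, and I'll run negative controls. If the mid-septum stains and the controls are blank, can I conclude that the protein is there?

Nonspecific binding is the standard doubt, and the validation and controls cover it.

I do notice that I'm freezing fluid within a thin-walled space, where swelling contents can split tissue that has lost its elasticity. That is probably why one stroke volume can rupture a small bird's right ventricle, and why thickness studies use half, about 0.47 mL for a 5 g heart. Some of my right walls may well tear.

To mislead me, though, a tear would have to affect what I'm scoring. I need only presence or absence in the septum, and a split in the free wall can't put a protein there. Positive staining would support the conclusion in torn and intact hearts alike. The half-volume fill matters when the free wall must stay whole, so for this question I'll keep our routine.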